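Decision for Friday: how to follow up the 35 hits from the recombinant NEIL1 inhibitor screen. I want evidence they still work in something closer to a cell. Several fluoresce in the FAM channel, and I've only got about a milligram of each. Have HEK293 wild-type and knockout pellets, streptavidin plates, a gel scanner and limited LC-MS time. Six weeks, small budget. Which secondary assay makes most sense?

Use a gel-based cleavage assay in your HEK293 extracts, with a Cy5-labelled substrate if the scanner reads it. Electrophoresis separates product from most compound fluorescence, and you'll use only micrograms of each hit.

1. Spend two weeks establishing a wild-type versus knockout window. Start with 10 to 20 nM thymine glycol duplex and 5 to 20 µg extract in 20 µl for 30 to 60 minutes at 37 °C, with EDTA to suppress nucleases. NTH1 also cuts this lesion, so omit alkali and resolve NEIL1's faster-running 3′-phosphate product on a 20% denaturing gel, beside a recombinant marker.
2. In weeks three and four, test all hits in duplicate at 10 and 50 µM, keeping DMSO at 1% and control cleavage below 30%. Include compound-only lanes for the fluorescent ones.
3. Use the last fortnight for dose responses on the best five to eight, with a uracil excision counterscreen and 0.01% Triton to expose nonspecific inhibitors and aggregators.

If the window is too small, try a bubble substrate to reduce NTH1's contribution, or add recombinant NEIL1 to knockout extract. Washed streptavidin plates are better for larger compound sets, but cannot distinguish the two enzymes' products.

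Extract activity doesn't establish permeability, so save the LC-MS time for checking the finalists' identity, purity and, if you can get live cultures, uptake.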